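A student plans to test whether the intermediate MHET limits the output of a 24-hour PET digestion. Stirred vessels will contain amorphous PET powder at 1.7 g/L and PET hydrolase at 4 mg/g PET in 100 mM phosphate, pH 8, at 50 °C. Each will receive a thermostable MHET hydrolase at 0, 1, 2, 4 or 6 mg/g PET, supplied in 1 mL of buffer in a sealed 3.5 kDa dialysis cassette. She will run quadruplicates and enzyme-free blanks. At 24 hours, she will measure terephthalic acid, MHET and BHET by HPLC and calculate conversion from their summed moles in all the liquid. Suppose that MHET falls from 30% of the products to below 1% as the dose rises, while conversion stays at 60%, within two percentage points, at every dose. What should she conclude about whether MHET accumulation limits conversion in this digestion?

Hydrolyzing MHET turns one mole of it into one mole of terephthalic acid, so that step alone cannot change the summed products. Conversion rises only if more material is released from the PET. The student's measure therefore asks the right question, and what remains is whether something could have hidden a real gain.

A second enzyme might coat the powder and obstruct the PET hydrolase, cancelling the benefit of removing MHET. Here, however, the 3.5 kDa membrane keeps it away from the plastic. Any PET hydrolase lost by sticking to the cassette should be lost equally at zero dose, since those vessels have cassettes too. Small products can pass inside, but she counts all the liquid, so they stay in the total. The blanks account for release without enzyme.

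The extra hydrolysis also makes acid, which could slow digestion. At 192 g per mole of repeat unit, 1.7 g/L of PET is about 8.9 mM, and 60% conversion gives 5.3 mM of products. MHET at 30% is then 1.6 mM, and hydrolyzing it adds 1.6 mM of acid. In 100 mM phosphate, that should separate the doses by less than a tenth of a pH unit, too little to plausibly cancel a substantial gain.

Could the membrane keep MHET from reaching its hydrolase? The fall to below 1% shows that it crosses effectively. Removal may lag during the fastest digestion, so an endpoint cannot establish that MHET was always low. Still, such thorough clearance implies reduced exposure over a good part of the run, and an important inhibition should have produced some upward trend with dose. There is none across five doses in quadruplicate.

Finally, the reaction might stop at 60% because the remaining polymer is hard to attack or the PET hydrolase has lost activity. Those would be other limits on output, and she need not identify them to answer her question. MHET might also affect early rates or matter at higher PET loadings, but she is making neither claim.

She can conclude with good confidence that MHET accumulation does not appreciably limit 24-hour conversion under these conditions. The MHET hydrolase gives a purer terephthalic acid product, with any gain in conversion no larger than about two percentage points.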